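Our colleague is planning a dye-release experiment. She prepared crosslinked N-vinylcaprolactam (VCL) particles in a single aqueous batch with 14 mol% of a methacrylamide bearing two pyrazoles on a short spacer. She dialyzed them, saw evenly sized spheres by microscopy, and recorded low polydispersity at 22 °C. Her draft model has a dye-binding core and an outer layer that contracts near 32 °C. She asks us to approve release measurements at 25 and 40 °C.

Inferring a core and shell from relative reaction rates is customary, but it assumes that the slower monomer eventually joins the particle. When a fast comonomer carries hydrophobic groups next to the backbone, VCL can be left out altogether. Enrichment increases with loading and pyrazole count, so her recipe could well yield nearly pure comonomer spheres. They would look just as good in both of her measurements and would never contract. Since warming also speeds ordinary diffusion, faster release at 40 °C could be credited to a shell that does not exist.

Approval should therefore wait for a composition measurement. She should dry some dialyzed product, weigh m grams, and acquire its proton NMR spectrum in deuterated chloroform with a measured quantity of benzyl benzoate. She needs a pyrazole peak beyond 6 ppm that the standard does not overlap. With I for peak area and H for proton count, the comonomer amount is n = n_std × (I/H)/(I_std/H_std). Leaving crosslinker aside, the VCL amount is v = (m − nM)/139.2, where M is the comonomer's molar mass. The fraction n/(n + v) belongs in her model in place of the feed.

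Next she should size the particles at 20 and 50 °C. No change, combined with no poly(VCL) resonances, would rule out her proposed trigger. Larger sizes with a broader distribution would suggest aggregation, which may conceal contraction. Any apparent collapse should be supported by turbidity, weakening poly(VCL) resonances in heavy water, and recovery on cooling.

If VCL is lacking, we recommend a long-spacer pyrazole methacrylate, which should be incorporated at about its feed level. To retain her monomer, she could use less or add it roughly three minutes after the initiator. That delay lessens enrichment without removing it, and should be adjusted against measured composition. These remedies are known for only a handful of monomers, and late addition can alter shape, so she should repeat both NMR and imaging before loading dye.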